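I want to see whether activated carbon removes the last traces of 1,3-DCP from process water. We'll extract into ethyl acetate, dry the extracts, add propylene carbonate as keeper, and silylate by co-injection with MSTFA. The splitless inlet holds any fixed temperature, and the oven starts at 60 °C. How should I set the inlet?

**Best answer:** That setting drives a reaction, and such settings often have a peak beyond which product declines. In labelling the ketones of natural organic matter, for instance, a heavy reagent dose does worse than a moderate one, for unknown reasons.

Here the dose is heat. MSTFA boils around 130 °C and probably leaves a 200–250 °C liner too early. You could miss residual 1,3-DCP and overrate your carbon.

Keep the reagent in place by starting at 100 °C, with 60 seconds splitless. Expect just under half the response of a vial-derivatized standard. A cool start, slow ramp and longer splitless time can give about 85%, but need a programmable inlet. This doesn't hold in every lab, so compare four injections each at 70, 100, 150 and 250 °C, choosing on area and precision.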